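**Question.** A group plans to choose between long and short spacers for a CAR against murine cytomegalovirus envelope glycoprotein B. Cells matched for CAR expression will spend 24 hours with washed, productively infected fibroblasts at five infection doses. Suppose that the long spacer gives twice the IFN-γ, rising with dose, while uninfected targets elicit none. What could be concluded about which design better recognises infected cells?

**Model answer.** The ranking treats an overall response as a measure of one ingredient in a mixture. If other ingredients are active, the named one collects their credit, especially when its own share is small. Thus a commercial histone powder traditionally called H3 can consist mostly of other histones, whose effects may be ascribed to H3.

Here the mixture comprises antigen on fibroblasts and antigen on progeny virions released after washing. Uninfected wells contain neither, so cannot separate them. The long spacer might simply respond better to particles, and the group could discard the design that better engages cells.

Cell-free virions can directly activate a glycoprotein B CAR, so the result would show only a stronger response to cell-associated antigen, virion-associated antigen or both. Each design should be tested without targets, using 50,000 T cells and purified virions at zero and 0.5–8 infectious units per cell for 24 hours. Irrelevant-CAR and non-transduced cells are the negative controls. These readings should not be subtracted, because the stimuli may not sum. The group should confirm surface antigen on unpermeabilised fibroblasts and choose its spacer by specific lysis.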